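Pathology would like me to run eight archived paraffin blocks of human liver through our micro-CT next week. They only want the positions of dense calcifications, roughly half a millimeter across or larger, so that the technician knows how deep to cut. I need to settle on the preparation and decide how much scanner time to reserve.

Would these need special handling? If I wanted sinusoids or nuclei, which unoptimized wax scans miss, I'd test an optimized paraffin core against histology, since labs' results disagree, and consider freeze-drying if it fell short. But my targets are dense mineral, which absorbs X-rays much more strongly than tissue or wax. They will stand out in an ordinary block.

I'll book a routine session, scan the blocks intact with voxels of about 30 µm, threshold the bright deposits, and report each one's position and depth below the cutting face.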